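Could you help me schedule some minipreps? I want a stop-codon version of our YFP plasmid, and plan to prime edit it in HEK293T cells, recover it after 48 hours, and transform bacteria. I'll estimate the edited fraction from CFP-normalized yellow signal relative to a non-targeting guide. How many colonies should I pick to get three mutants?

That number rests on a comparison between machinery sent to a site and machinery never sent there. Whenever a control drops the delivery along with the function, the function collects credit for both. In fly larvae, the Gal4 driver used to express a gene can itself alter synaptic responses, so comparison with wild type wrongly implicates the gene.

Your pegRNA both delivers the editor and specifies the change. If delivery alone dims YFP, you will overestimate the mutant fraction and pick too few colonies.

That dimming can happen: a nickase targeted to a reporter can lower protein while leaving the sequence unedited and the mRNA unchanged. RT-qPCR therefore won't expose it. Measure it in parallel wells, using your pegRNA with Cas9 H840A nickase that has no reverse transcriptase. Then deep-sequence the target in the recovered plasmid pool, and plan from the fraction of reads with the exact edit. If that were 10%, thirty colonies would yield three mutants on average, so pick about sixty for a margin.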